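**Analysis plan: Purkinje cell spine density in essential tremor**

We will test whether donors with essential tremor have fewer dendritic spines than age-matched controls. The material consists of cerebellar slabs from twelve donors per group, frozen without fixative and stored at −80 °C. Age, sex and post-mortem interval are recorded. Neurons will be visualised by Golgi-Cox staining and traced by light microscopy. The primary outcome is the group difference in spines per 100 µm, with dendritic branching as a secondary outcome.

The comparison depends on preserving spines during staining, so all impregnation will take place near 0 °C. Thawed, unfixed brain undergoes autolysis at conventional incubation temperatures. Room temperature could leave only around a quarter as many visible neurons, and 37 °C could remove nearly all countable spines. A group difference might then be hidden, or reflect unequal decay.

1. We will code the samples and balance cases and controls across batches.
2. We will pre-chill a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, handling it as hazardous.
3. Each slab will be softened just enough to cut 3 mm pieces, including a spare, and immersed at once.
4. Sealed jars will remain in ice water in darkness, with the ice replenished and the temperature logged. Fresh, cold solution will be substituted on days 1, 8, 15, 22 and 28.
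5. Impregnation will end on day 30. Pieces will spend three days in 30% sucrose before cryosectioning at 100 µm.
6. On the spares, we will record somata per field, spine density and Sholl intersections. Spines and branching will determine adequacy, since soma numbers plateau sooner. Sparse labelling will not prompt warming, which would worsen any decay.
7. Blinded observers will trace cells at matched regions and depths, excluding stained vessels. Density will equal 100 times the spine count divided by the traced length in micrometres.
8. We will average within donors and estimate the group difference, with its confidence interval, adjusting for age and post-mortem interval.

Cold can leave distal dendrites unfilled, so our conclusions will be restricted to well-filled branches at matched distances from the soma. Any claim about full reach will first require a warmer test piece. Because evidence for cold staining is still thin, we will also verify its advantage on adjacent pieces from one donor.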